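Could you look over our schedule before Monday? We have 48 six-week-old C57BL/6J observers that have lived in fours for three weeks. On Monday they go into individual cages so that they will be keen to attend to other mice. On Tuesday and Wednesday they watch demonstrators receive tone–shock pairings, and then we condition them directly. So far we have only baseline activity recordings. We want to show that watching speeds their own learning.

Change Monday's move so that each foursome goes into a clean cage together. Brief isolation is used to raise social interest, but in C57BL/6J observers, starting it even 24 hours ahead can weaken the later conditioning you hope to enhance.

Prime each observer with five minutes in the chamber and one unsignaled shock (0.5 mA, two seconds). On Tuesday, let it watch two demonstrators receive ten pairings, 120 seconds apart, while waiting cagemates stay outside the room. Reunite the group overnight and repeat the observation on Wednesday. Then hold each observer alone for only about 15 minutes before giving five tones and five pairings.

Treat freezing on trials 7–10 as direct acquisition. Compare it with that of identically housed and primed mice whose demonstrators received tones alone or unpaired shocks, and pilot the shock level to avoid a ceiling.

The housing evidence is thin and does not show which night matters, so keep the groups together on both. You can check the cost yourself by crossing housing with observation and testing the interaction.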